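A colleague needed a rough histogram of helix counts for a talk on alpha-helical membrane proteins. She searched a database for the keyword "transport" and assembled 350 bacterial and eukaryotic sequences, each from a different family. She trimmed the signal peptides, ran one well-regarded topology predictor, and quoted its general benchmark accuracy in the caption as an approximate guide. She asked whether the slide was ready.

Most people would first run a reputable predictor and cite its published accuracy, and here that is reasonable. The habit causes trouble when the input is one family. Similar sequences then expose the same weakness again and again, so a tool that scores well overall can miscount a large share of them, whether or not it uses profiles. Such a job calls for testing several predictors on known members and preferring curated counts or a consensus constrained by experiments. Reports of that effect are mixed and rest on G protein-coupled receptors, so anyone studying a single family should check it on their own characterized proteins.

Her sequences, however, each come from a different family. They share a search word, but there is no block of close relatives through which one mistake could multiply. In that respect, her collection resembles the nonredundant sets used for benchmarking. She should expect the ordinary scattering of wrong counts, which her caption already acknowledges and a rough histogram can tolerate. The slide can go into the talk as it is.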